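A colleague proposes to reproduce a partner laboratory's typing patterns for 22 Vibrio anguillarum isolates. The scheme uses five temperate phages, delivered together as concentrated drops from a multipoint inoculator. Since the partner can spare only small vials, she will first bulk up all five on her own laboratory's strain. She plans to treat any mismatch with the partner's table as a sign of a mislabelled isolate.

**Review.** The bulking step undermines that interpretation. Temperate V. anguillarum phages grown on a new strain can inhibit a severalfold larger or smaller set of isolates while keeping the same genome. A correctly labelled isolate can therefore acquire a new pattern, and choosing a strain with matching restriction-modification annotations is no safeguard.

She should request the partner's propagation strains and grow each plaque-purified phage both on its original host and on hers. The paired stocks should go side by side in the inoculator at one titre within 10^8–10^9 PFU/mL, with three lawns per isolate and separate clear, turbid or absent scores. Uninfected lysates will expose inhibition from the hosts themselves, and dilutions will show which zones contain replicating phage.

Where a pair agrees, she can use her own strain for that phage. Where it disagrees, she should sequence both stocks, retest after gradient purification and try reciprocal passage, which may reverse the difference. For those phages, she should compare only the original-host stock with the partner's table before questioning any label.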